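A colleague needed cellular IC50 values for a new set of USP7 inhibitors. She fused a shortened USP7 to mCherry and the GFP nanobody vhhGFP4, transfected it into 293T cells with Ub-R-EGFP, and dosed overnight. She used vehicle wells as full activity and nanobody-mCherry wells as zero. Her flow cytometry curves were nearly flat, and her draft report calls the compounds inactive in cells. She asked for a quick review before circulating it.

Almost anyone would begin with the standard nanobody and use it alone as the blank. However, tightly tethered USP7 can protect this reporter almost fully without catalysis, well beyond what the nanobody does alone. A completely inhibited enzyme could therefore give her flat curves. Subtracting a dead-enzyme blank would leave almost no window. She needs a weaker tether before judging the compounds.

She should rebuild the fusion in the order nanobody, mCherry, USP7, with R35Q in the nanobody. Because numbering varies, she should find the arginine immediately preceding the conserved framework 2 tryptophan. This change removes most background at the cost of about half the active rescue. E103Q is the alternative, but the two together destroy useful recruitment.

Each candidate nanobody then needs testing with active USP7, dead USP7 and no enzyme. To account for expression, she should group transfected cells into logarithmic mCherry bins and fit mean EGFP against mean mCherry with a four-parameter logistic curve. The mCherry level where the fit crosses an EGFP threshold set from untransfected cells is M, and relative activity is M(reference)/M(test).

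The variant to keep is the one that best separates active from dead while staying bright. A bright dead fusion calls for still weaker binding, whereas an active fusion resembling untethered USP7 means she has gone too far. A validated inhibitor such as FT671 must lower EGFP.

She can then make stable pools, apply dilution series for 16–24 hours, and fit EGFP relative to untreated cells for IC50 values. A second tethered enzyme, such as USP28, will expose nonspecific effects.

Support for this design is limited to truncated USP7 and USP28 in 293T cells, so any full-length construct needs its own dead control. Her compounds may still prove much weaker in cells than against purified protein, but the present data cannot tell her.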